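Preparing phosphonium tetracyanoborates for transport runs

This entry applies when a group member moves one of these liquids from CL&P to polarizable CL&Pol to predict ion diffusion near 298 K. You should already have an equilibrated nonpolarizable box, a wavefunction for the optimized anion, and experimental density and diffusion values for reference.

1. Calculate atomic dipole moment corrected Hirshfeld anion charges in Multiwfn. CHELPG values that work without polarization can produce clusters and roughly fivefold slower diffusion with it.
2. Average equivalent atoms and total −1, preserving symmetry and full charge.
3. Insert these before creating Drudes, so each core–Drude pair inherits the right sum.
4. Apply Lennard-Jones well-depth scaling solely to cation–anion pairs. Including like ions gives low density and greatly excessive diffusion.
5. Check anion contacts against CL&P, and density and diffusion against experiment, because this recipe rests on limited evidence.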